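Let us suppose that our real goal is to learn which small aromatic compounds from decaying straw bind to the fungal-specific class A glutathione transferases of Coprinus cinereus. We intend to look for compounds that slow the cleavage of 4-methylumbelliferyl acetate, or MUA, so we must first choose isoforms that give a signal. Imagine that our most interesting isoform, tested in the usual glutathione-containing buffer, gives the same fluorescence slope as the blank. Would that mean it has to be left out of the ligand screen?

It would not, because we have yet to ask whether it works without glutathione. These enzymes, like their relatives in Phanerochaete chrysosporium, slowly cleave MUA on their own. Add 5 mM glutathione and some speed up, while others become undetectable. If we choose our panel in that buffer alone, we throw away active enzymes before they ever meet a ligand.

So first we repair the selection. Take 2 µM enzyme and 200 µM MUA in 200 µL of 30 mM Tris-HCl at pH 8.0. Run it with no glutathione and with 5 mM, and give each its own enzyme-free blank, since glutathione cleaves the ester too. Excite at 355 nm, read at 460 nm every minute for an hour, and compare initial rates, diluting any very fast isoform. Be patient with the glutathione-free wells, where you can expect only a few to about twenty turnovers an hour. A rate clearly above either matching blank counts. Run a mock purification as well, because you do not want to spend a month finding ligands for a host esterase.

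Now we can return to binding. In some Coprinus isoforms, certain small aromatics lower the glutathione-free rate. That may report binding, but it need not work for every isoform, so we check it for ours. Add the compounds to the fluorescent product alone and see whether they quench it, which would imitate inhibition. Then confirm a few apparent ligands by an independent method, such as isothermal titration calorimetry.

If our isoform cleaves MUA without glutathione and passes those checks, we keep it and try the screen without glutathione, using 2 µM enzyme, 0–500 µM MUA and 0–10 mM ligand.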